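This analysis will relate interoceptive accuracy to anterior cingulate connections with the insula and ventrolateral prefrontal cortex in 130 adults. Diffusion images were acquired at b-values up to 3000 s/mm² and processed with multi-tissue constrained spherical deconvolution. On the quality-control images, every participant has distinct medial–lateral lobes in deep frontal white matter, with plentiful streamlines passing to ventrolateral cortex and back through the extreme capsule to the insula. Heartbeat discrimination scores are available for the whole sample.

We will run anatomically constrained probabilistic tractography on the unmodified fiber orientation distributions, using one set of parameters for all participants.

These connections can go missing when the large anterior–posterior bundles of the frontal lobe overwhelm the lateral orientations and carry streamlines away. The signs are scarce lateral routes together with intervening distributions that point mostly front to back. Under those conditions, it can be worth dividing each directional amplitude by its standard deviation across subjects. Our images show resolved lateral lobes and both routes in everyone, so there is nothing for that adjustment to recover, and we will not apply it.

Seeds will be placed at the gray–white interface of the anterior cingulate in each hemisphere. Density will be the fraction of accepted streamlines ending in each ipsilateral target. Routine checks will cover head motion, tissue segmentation and label placement. We will regress heartbeat discrimination on each density, adjusting for age, sex and motion, and report estimates with confidence intervals after accounting for the four target and hemisphere combinations.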